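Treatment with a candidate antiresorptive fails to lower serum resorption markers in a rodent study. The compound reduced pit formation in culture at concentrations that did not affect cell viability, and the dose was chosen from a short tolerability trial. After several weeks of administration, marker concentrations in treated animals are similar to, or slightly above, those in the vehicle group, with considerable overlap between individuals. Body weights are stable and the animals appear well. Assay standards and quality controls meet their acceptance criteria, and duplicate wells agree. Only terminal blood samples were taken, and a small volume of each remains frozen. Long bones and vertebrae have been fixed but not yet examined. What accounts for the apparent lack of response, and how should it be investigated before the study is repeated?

The likeliest explanations are that a single terminal marker measurement missed the effect or that exposure was inadequate. Examine the fixed bones first, using microCT followed by TRAP histology, to separate these.

- If treated animals have more bone, the markers probably misled. TRAcP 5b reflects osteoclast number and can stay level or rise when a compound blocks function without killing cells. CTX reflects activity, but varies with feeding and time of day. Spend the remaining serum on CTX if it has not been measured, otherwise on TRAcP 5b, and plot values against collection time.

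- Suppression may also have been transient, with recovery or rebound before bleeding. Check the interval since the last dose, and consider split dosing if the compound clears quickly.

- If bone is unchanged, suspect exposure, since a tolerated dose need not be effective. Measure plasma concentrations over a dosing interval, compare unbound levels with those inhibiting pits, and adjust dose, route or formulation.

- If exposure is adequate, turnover may have been too low to reveal an effect, which ovariectomised animals would address.

Before repeating, run a one to two week pilot with three doses, vehicle and alendronate. Collect fasted, time-matched samples at baseline, a few hours after dosing and at trough. If alendronate lowers CTX and the compound does not despite adequate exposure, reconsider the candidate.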